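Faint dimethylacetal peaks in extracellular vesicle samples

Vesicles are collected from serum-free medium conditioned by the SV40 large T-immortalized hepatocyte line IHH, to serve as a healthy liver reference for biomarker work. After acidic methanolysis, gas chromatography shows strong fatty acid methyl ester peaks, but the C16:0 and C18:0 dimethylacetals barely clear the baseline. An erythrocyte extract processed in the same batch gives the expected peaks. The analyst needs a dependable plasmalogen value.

Likely cause: The producer cells make very little plasmalogen. Without PEX7, IHH cells leave alkyl-DHAP synthase and other PTS2-targeted enzymes outside their peroxisomes. Concentrating the vesicles may enlarge the peaks, but it cannot turn them into a healthy reference.

Diagnosis: Examine the cells themselves.

1. Process IHH pellets and control skin fibroblasts in one batch. Divide each dimethylacetal signal by that of the matching methyl ester. Expect much lower ratios in IHH.
2. Stain for thiolase and catalase, with HepG2 as an import control. Cytosolic thiolase with dotted catalase indicates selective PTS2 failure. Catalase staining alone will look normal, as will β-oxidation.
3. Immunoblot alkyl-DHAP synthase and PEX7. Expect only the larger synthase precursor and no receptor band.

Remedy: Use control fibroblasts when you need producer cells with normal ether lipid synthesis. If the vesicles must be hepatic, consider HepG2 only after comparing its ratios with fibroblasts, since some stocks contain very little plasmalogen. The IHH defect is documented from a single stock, but presume it applies unless these checks clear yours.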